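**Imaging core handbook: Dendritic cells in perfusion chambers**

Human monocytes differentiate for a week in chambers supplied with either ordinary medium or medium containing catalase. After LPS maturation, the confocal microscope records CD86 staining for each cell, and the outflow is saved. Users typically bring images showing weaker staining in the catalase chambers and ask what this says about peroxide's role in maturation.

Measure oxidants in both compartments and attempt a rescue before interpreting CD86.

1. Assay fresh outflow with Amplex UltraRed and peroxidase to verify scavenging.
2. Image CellROX and compare background-subtracted medians within donors. Prolonged scavenging can brighten cells, possibly by increasing their production, so outflow alone can mislead.
3. Perfuse both arms with vehicle or MitoQ, titrated around 20 nM to reduce fluorescence while preserving viability. This tests causation: reversal of the CD86 loss implicates increased intracellular oxidants, while mimicry or worsening suggests depletion.
4. Report "oxidant signal", because CellROX cannot identify H₂O₂.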